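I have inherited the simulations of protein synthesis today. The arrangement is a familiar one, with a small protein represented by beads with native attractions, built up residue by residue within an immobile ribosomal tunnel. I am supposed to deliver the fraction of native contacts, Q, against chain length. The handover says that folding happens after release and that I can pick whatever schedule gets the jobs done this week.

Late folding tempts me to rush, but the chain still needs time to travel down the tunnel. Feeding it too quickly could bunch it up and exaggerate Q. That explanation is only inferred, so I need a direct check. I'll run 30 to 50 independent trajectories at my preferred interval, and as many with tenfold longer waits, then overlay mean Q by length with error bars. If haste adds contacts, I'll lengthen the interval and test again. The shortest interval that agrees with its slower reference will set my schedule.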